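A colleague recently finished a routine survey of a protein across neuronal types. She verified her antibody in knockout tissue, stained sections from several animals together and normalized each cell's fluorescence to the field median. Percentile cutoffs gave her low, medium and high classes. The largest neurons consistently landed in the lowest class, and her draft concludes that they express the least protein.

The draft needs one more experiment, because all its evidence about abundance passes through a single antibody. A fully specific reagent can still underdetect its target in one neuronal type, perhaps because fixation or a binding partner obscures the epitope there. That would produce the very consistency she finds reassuring, and it would survive normalization and percentile cutoffs. Evidence on how common this is remains thin, so she should test her own tissue.

She should co-stain with an antibody from a different host, ideally recognizing another region of the protein, with titrations, single-antibody controls and a dye swap. Using masks from an independent marker, she should classify every cell once per antibody and cross-tabulate the classes by neuronal type. A good overall correlation would be insufficient, since the large neurons could be a discordant minority.

If those neurons rank low with both reagents across animals, and the discrepancy is small beside the effect, her conclusion is supported. If they move up, the brighter stain is not automatically correct, and she needs an antibody-independent measurement. For now, the draft should name the reagent and report weaker labeling that may reflect detection.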